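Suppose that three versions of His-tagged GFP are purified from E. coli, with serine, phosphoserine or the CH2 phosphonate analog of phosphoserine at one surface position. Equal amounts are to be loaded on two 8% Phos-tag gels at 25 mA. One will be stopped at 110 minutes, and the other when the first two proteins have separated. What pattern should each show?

The problem invites us to place an unfamiliar molecule between two familiar ones by using one of its properties. Such interpolation works only if that property governs the separation, and with a chemical mimic this cannot be assumed. Here the property is the phosphonate's higher second pKa, which suggests weak binding, an intermediate band and a clearer result on the longer gel. A reader expecting that would look in the wrong place, and might dismiss the real product as aggregate.

The right expectation has to be learned, because its cause is unknown. At 110 minutes, expect serine and phosphoserine together, with a compact analog band well above them. On the longer gel, expect those two to be resolved and the analog to be diffuse, so that it seems less abundant than it is. The evidence is limited to one GFP site and gel system, making this a default with no fixed shift ratio.

To measure incorporation, therefore, use the shorter run, reducing it further if the analog standard smears. Blot the whole resolving gel and divide the high band's intensity by the sum of high and low. Reserve the longer gel for telling serine from phosphoserine.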